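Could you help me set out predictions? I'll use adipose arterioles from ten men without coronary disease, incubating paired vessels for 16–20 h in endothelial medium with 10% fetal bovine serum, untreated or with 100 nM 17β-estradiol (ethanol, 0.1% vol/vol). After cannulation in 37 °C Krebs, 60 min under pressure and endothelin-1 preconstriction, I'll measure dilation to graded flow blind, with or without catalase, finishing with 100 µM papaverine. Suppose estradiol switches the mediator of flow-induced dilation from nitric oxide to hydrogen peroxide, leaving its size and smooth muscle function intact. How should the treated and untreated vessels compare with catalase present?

Your readout is diameter, which responds to any relaxing signal, so only catalase sensitivity identifies peroxide. Catalase need not enter the cells, because it can intercept peroxide passing from endothelium to smooth muscle. If no switch occurred, both groups would keep dilating through nitric oxide with catalase present.

The main alternative source of a difference is ethanol, since untreated vessels apparently receive none. At 0.1%, it is about 17 mM, and ethanol can affect endothelial oxidant production. To mislead you, though, it would have to replace most of the nitric oxide response with peroxide, and that change would have to persist through cannulation and an hour in Krebs. A small effect is much more plausible at this common vehicle concentration. Giving the control vessels the same ethanol would secure the attribution to estradiol, but it does not change the prediction.

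Damaged smooth muscle could also produce poor dilation. However, that would appear without catalase too, and would usually blunt the papaverine response, so your design distinguishes it.

With catalase present, estradiol-treated vessels should show markedly reduced flow-induced dilation, possibly almost none, while untreated vessels should retain essentially their normal graded response. Without catalase, the two curves should be similar, and papaverine should produce near-maximal dilation in every condition. The key comparison is the larger loss of dilation with catalase in each man's treated vessels. Showing directly that the untreated response depends on nitric oxide would take an additional L-NAME arm.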